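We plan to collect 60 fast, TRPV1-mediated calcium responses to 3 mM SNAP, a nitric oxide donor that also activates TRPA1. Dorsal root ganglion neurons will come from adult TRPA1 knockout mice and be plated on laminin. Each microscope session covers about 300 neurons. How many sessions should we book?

The estimate relies on one function surviving another's removal, which fails when the missing protein supports both. Depleting the trafficking protein Sec22b in immune cells, for example, can also strip away a class of endosomes, possibly by misrouting. In sensory neurons, deleting TRPV1 can all but eliminate TRPA1's SNAP responses, which acute blockade mostly leaves. Laboratories' results vary with the agonist, so TRPV1 knockouts call for a pilot.

Our mice, however, lack TRPA1, and the dependence runs only one way. Fast TRPV1 responses largely survive this deletion, so ordinary arithmetic serves. At roughly 7% responding, 60 responders require about 860 neurons. Book three sessions, apply SNAP for five minutes, and score onsets within about the first minute as fast.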